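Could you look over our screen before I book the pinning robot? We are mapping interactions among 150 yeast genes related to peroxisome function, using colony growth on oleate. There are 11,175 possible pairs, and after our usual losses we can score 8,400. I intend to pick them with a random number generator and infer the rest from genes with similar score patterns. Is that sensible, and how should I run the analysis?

Every double mutant you score adds a partner to two genes' profiles, and similarity is judged on the partners that profiles have in common. When half or more of the pairs are missing, random picks can leave too few of these, and crossing a random reference panel against everything may work better. You will have 75% coverage, giving about 150 × 0.75² ≈ 84 common partners, so go ahead with your random picks.

First, lock away a few hundred scores, using them in neither similarities nor features. Order each gene's neighbors by Euclidean distance, corrected for the number of common partners. Describe each pair with 35 values: each gene's scores against the other's five closest neighbors with data, plus 25 scores between the two neighborhoods, going further down the rankings where there are gaps. Train a linear regression on these, then correlate its predictions with the locked scores.

Experience with these designs is mixed. If you can find a similar dense map, repeatedly hide a quarter of it each way to confirm the choice.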